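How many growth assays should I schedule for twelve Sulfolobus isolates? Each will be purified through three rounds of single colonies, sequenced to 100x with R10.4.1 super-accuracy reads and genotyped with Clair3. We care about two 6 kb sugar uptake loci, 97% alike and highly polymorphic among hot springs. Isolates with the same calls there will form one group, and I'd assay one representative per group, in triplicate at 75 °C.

Most people would ask about mixed cultures, but three rounds of colony purification make those unlikely.

Your count rests instead on telling apart similar sequences that may both be far from the reference. In that situation an aligner can file reads under the wrong locus, where they obscure real alleles and leave the caller undecided. Two isolates could then receive identical calls while differing at SNPs missed in the uptake loci. You would merge distinct genotypes and leave one untested. This is a known possibility in bacteria, and a reasonable suspicion in your archaeon.

Reserve room for all 36 cultures until you have checked. Shared absence of calls, even with healthy coverage, is insufficient evidence of identity in variant-dense repeats. In every isolate, tabulate bases along both loci and look for mixtures beyond the single-copy background. Add a Medaka run with the matching basecaller model, bearing in mind that its benefit is sparsely documented even in bacteria. Then assemble each locus with reads tied to its unique flanks, which should give unmixed bases. Group by those sequences, and schedule three assays per group, plus three for each isolate still unresolved.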